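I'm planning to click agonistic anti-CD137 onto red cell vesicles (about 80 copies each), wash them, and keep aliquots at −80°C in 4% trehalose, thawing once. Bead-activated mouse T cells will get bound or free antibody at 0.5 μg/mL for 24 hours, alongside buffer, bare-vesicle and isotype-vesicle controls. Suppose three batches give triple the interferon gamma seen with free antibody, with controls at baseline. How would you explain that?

Let's put the amounts on the board, taking 0.5 μg/mL as antibody mass in both arms. That is about 3 nM, or 2 × 10¹² antibodies per mL, so at 80 copies we have roughly 2.5 × 10¹⁰ vesicles per mL. With perhaps a million T cells per mL, each cell has about 25,000 vesicles and two million antibodies available, against roughly thousands to tens of thousands of receptors. Neither arm runs short. Vesicles diffuse around ten times more slowly than IgG, but still meet each cell about once a second or more, which is fast beside the hours needed to induce CD137.

Now we compare geometry. On a vesicle roughly 150 nm across, 80 antibodies sit about 30 nm apart, so a contact patch can hold several receptors together. Free IgG bridges only two. CD137 signals through clustering, and many agonist antibodies work poorly without secondary crosslinking, for which a T cell culture offers few Fc receptors.

Could storage distort the comparison? Freezing can rupture vesicles, clump them or damage antibody. However, one thaw in trehalose is mild, and the click linkage is covalent. Inactivation or shedding would tend to shrink the advantage. Clumping could add crosslinking, but to explain the result it would have to be extensive in all three batches while single vesicles, already multivalent, did little. That seems unlikely, and comparing sizes before and after thawing would reveal it.

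Could the carrier itself stimulate the cells? It would need to do so substantially, yet bare and isotype vesicles sit at baseline.

So we would explain the tripling by multivalent presentation: vesicle-bound antibody binds with higher avidity and clusters CD137 more effectively, strengthening costimulation through TRAF and NF-κB signalling and raising interferon gamma output. This is a real advantage at this dose and time, although it does not imply a threefold shift in EC50.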